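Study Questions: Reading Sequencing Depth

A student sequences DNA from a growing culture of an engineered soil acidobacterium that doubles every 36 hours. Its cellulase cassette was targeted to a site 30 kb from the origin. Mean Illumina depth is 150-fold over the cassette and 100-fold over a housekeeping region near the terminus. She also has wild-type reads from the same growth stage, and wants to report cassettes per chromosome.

1. Must some cells carry two inserts?

No. Replication copies origin-proximal DNA first, so one insertion can give 1.5 times the terminus depth.

2. Doesn't such slow growth exclude that?

No. The excess is about 2^(replication time/doubling time), and replication may be slow too. Fork speeds borrowed from other bacteria cannot settle it.

3. What should she calculate?

She should divide cassette depth by the depth of unique sequence within 10 kb, outside the homology arms, then calculate flank/terminus in both strains. Cassette/flank near 1, with both flank/terminus ratios similarly raised, supports one copy.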